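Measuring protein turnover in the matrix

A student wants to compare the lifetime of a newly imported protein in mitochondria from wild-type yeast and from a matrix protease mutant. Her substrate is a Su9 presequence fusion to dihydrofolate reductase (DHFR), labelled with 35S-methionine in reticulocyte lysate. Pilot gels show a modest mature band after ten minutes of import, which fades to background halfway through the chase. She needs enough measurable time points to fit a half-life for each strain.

Decay curves like these follow whatever protein entered during the pulse, so initial loading limits how long it remains measurable. Ammonium sulfate precipitation followed by urea looks like a way to load more, but with strong presequences such as Su9 it can reduce import, probably by removing the lysate's targeting factors. Leave the translation undiluted, add it last to prewarmed, energised mitochondria, and mix immediately. Titrate lysate and mitochondria until the protease-protected signal plateaus, then run the chase. Adopt urea only if a split translation shows that it gives more protected protein.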